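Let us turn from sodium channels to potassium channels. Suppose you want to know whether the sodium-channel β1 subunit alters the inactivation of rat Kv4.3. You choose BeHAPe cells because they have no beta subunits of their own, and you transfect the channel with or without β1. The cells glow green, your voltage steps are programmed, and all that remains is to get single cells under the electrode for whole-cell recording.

You have changed the channel, but the host is just as fragile. Triturate these cells in fresh medium and they bleb, and you may never get a seal. So plan over a week ahead, and save filtered medium from cells left confluent for seven days. Lift with Versene the day before patching, stay in that conditioned medium throughout, and let a 10 µm mesh do the separating while you hardly pipette. Once a dish is in the bath, you have roughly thirty minutes. This is one laboratory's experience, so inspect your membranes first.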